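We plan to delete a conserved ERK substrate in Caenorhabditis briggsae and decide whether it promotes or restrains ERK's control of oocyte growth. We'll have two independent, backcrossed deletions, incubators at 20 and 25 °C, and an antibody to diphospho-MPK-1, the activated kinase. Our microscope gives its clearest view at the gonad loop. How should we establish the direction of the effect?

Most people would ask about off-target edits, but two independent, backcrossed alleles cover that. My concern is that your handiest measurement lies upstream of the protein you're removing. An early event can look vigorous while something needed afterwards fails. In LOVTRAP, which uses light to release a protein from mitochondria, the sensor resets promptly in darkness, yet the protein can stay loose, probably partly because its anchor clumps.

Your antibody likewise reports the switch, so a bright loop could make you label a helper an inhibitor. In C. elegans, rskn-1 loss gives extra loop staining but suppresses activated Ras and enhances weak mpk-1, perhaps because RSKN-1 both relays the signal and damps it. For your species, this is only a suspicion.

Don't accept loop staining as proof of increased signaling. Prelabel mutant and wild-type gonads with different markers, stain them together, and score early pachytene, midpachytene, the loop and proximal oocytes separately. Early pachytene is where precocious activation is linked to Ras-driven small oocytes. Then build doubles with weak mpk-1 and activated let-60, making those alleles if necessary, and measure oocytes at both temperatures. If the gene promotes output, its loss should worsen the first and relieve the second. Losing an inhibitor should do the reverse.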